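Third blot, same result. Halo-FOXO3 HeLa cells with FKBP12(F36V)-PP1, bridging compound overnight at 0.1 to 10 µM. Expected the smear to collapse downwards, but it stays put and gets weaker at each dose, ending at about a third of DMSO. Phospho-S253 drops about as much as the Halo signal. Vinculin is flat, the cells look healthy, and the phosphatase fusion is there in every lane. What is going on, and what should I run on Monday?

Your compound is most likely causing Halo-FOXO3 degradation. Phospho-S253 falls in step with total protein and the smear stays put, so there is no sign of net dephosphorylation in what remains.

Chloroalkane bridges can deplete a Halo-tagged target without any help from the phosphatase, possibly because covalent labelling destabilises the fusion. Alternatively, recruiting PP1 could trigger turnover, with dephosphorylated FOXO3 disappearing before you see it, or send it into a nuclear pellet you discard.

On Monday, use the lowest dose that gave clear loss:

1. Lyse treated and DMSO cells directly in hot SDS buffer and probe for Halo and FOXO3. Recovery points to extraction. If you detect Halo with a fluorescent ligand, switch to antibody, since your compound blocks labelling.
2. Treat cells lacking the PP1 fusion, or compete with tenfold excess FKBP ligand. Persistent loss implicates the compound itself, while rescue implicates recruitment.
3. Collect at 0, 1, 2, 4 and 6 hours, since overnight treatment could miss early dephosphorylation.
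4. Include 6 hours with 10 µM MG132, with and without compound, to test for proteasomal loss.

Add a lane with 1 µM GDC-0941 for an hour to show what S253 dephosphorylation looks like.

If loss is independent of PP1, change the tag pair before abandoning the phosphatase. Keep your PP1 fusion, put bromoTAG on FOXO3 and try the non-covalent bridge BDPIC at 100 nM for two hours, checking total protein again, since each pairing needs validating. If you must keep Halo, change the linker or move the tag. If loss needs recruitment, test catalytically dead PP1 next.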